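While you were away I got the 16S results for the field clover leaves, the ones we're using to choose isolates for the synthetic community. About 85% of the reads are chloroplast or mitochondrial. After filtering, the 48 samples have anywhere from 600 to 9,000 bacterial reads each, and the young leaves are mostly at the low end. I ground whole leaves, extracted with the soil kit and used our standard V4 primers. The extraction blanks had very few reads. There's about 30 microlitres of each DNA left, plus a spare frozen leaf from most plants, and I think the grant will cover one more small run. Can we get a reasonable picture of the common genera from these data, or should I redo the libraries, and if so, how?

Yes, these data should be good enough to pick the common genera. Even at 600 reads, a genus at 5% gives about 30 reads, although anything below about 1% will be patchy.

Rank genera by prevalence and mean relative abundance, separately for young and older leaves. A reasonable shortlist is those above 1% in at least half of either group. Check that it holds after rarefying to 600 reads, and compare it with the blanks, since contaminants matter most in samples with few bacteria. Don't automatically discard Sphingomonas, Methylobacterium or Pseudomonas, which turn up in reagents but are also real leaf residents.

I'd only rerun if the shortlist is unstable or you need rarer taxa. Use the existing DNA and V4 primers, adding plastid and mitochondrial PNA clamps at about 0.5 to 1 µM each, with a 10 second step at 78 °C before annealing. Check the clamps against your own host reads before ordering, and test a few samples first. If they mismatch, use 799F/1193R, which largely avoids chloroplasts, and gel-purify the bacterial band away from the larger mitochondrial one.

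Keep the spare leaves frozen, since extracting them the same way would give just as much host DNA. When matching isolates to your abundant sequence variants, keep two or three per genus, because V4 can't distinguish strains.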